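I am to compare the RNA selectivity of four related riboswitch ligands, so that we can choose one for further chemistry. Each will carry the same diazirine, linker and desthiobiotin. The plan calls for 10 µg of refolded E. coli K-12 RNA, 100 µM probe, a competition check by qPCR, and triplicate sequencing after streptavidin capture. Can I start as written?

What gives me pause is that every ligand will be judged while wearing the same sizeable attachment. Added bulk or greasiness can create contacts that the bare molecule never makes, and replicates will faithfully repeat them. I remember that an overproduced mutant kinase can gather at the tips of cilia with a green fluorescent tag but not a red one, possibly because the green tag sticks to itself. Giving the normal kinase the same tag doesn't expose that.

My shared attachment probably associates loosely with unrelated RNAs, which the diazirine then traps. All four ligands could look unselective, and I might end up ranking noise. The qPCR check could still look fine, since free ligand would displace the probe from its real pocket.

So I'll change the plan, because desthiobiotin present during crosslinking can capture enough bystanders to hide the target. I'll make four compact alkyne probes and a matched one without ligand as the sequencing reference. After irradiation and precipitation, I'll click on 0.1 mM desthiobiotin azide for an hour at 37 °C. Losing about half is acceptable. Before sequencing, I'll titrate over 10–100 µM, comparing target recovery with that of two unrelated transcripts.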